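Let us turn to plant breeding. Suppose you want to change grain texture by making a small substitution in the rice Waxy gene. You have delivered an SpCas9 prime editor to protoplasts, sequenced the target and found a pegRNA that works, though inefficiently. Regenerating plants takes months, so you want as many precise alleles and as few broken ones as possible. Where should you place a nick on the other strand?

The nearest convenient NGG site is tempting, but if it exists before editing, both strands can be nicked together, inviting indels. Instead, write out the edited allele and seek opposite-strand guides whose protospacer or PAM depends on your substitution. We call these PE3b guides. Accept NAG as well as NGG, because weak recognition can be enough, and you roughly double your candidates. Try these before the conventional sites. Evidence for NAG is slender and comes from mammalian cells, so check in protoplasts that precise editing beats the pegRNA alone while indels stay low.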